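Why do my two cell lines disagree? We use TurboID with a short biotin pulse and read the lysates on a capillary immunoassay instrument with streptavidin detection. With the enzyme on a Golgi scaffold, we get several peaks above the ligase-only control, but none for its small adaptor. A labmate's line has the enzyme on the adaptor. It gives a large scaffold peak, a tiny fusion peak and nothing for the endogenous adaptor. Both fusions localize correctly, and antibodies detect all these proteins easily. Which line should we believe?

Both can be right. Your adaptor is probably a poor biotin acceptor. Peak area, like band darkness on a membrane, goes roughly as amount near the ligase × proximity factor × ability to accept biotin. Reading peaks as distances ignores that last term, which still applies with a faster enzyme and a capillary readout.

The test for a missing partner is to make it the bait, and your labmate has already built that line. The large scaffold peak shows that its ligase works. Yet the adaptor stays faint even with the enzyme attached, and its endogenous copy goes unlabeled. Had the fusion labeled itself well, you would also need to consider tag position or abundance.

To confirm, run both lines and the ligase-only control together. Match streptavidin peaks to antibody peaks from the same lysates, and check that the scaffold peak is distinct from the naturally biotinylated carboxylases.

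Strong, specific labeling in either direction supports proximity, so you can report that. It does not establish direct binding or affinity, and too few accessible lysines is only a possible explanation.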